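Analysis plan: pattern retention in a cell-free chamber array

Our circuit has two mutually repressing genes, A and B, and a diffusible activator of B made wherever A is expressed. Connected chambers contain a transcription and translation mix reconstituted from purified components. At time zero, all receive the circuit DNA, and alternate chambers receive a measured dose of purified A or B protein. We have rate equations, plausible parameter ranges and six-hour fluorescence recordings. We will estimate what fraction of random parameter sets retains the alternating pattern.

The initial values should describe the chambers at the moment of loading. Zeros distort a screen when they stand in for regulators that the real system already expresses. The model then has to build those regulators up, and during that artificial delay it can fall into the wrong stable state. Such cases call for solving the existing subnetwork's steady state for each parameter set.

Here, the circuit DNA first meets a purified mix at time zero, so no circuit product can have accumulated. We will use the ordinary seeded start, as follows.

1. We will draw parameter sets from the stated ranges and save the random seed.
2. We will set A or B protein to its loaded concentration in each chamber. All other circuit RNAs and proteins will begin at zero. DNA and expression machinery will take their recipe values.
3. We will integrate each set for six hours, including diffusion between chambers.
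4. We will count a success when the seeded protein is high and its rival is low in every chamber throughout the final hour. Cutoffs will be fixed beforehand from the fluorescence calibration.
5. We will separately assess whether each set could sustain the pattern. At the patterned steady state, each regulator should exceed its half-maximal constant where it must act, and stay below it where it must not.
6. We will report the simulated success fraction and the fraction meeting those conditions, together with the equations and sampling ranges on which both depend.

Some sets may meet the conditions and still fail because a seed decays before fresh protein appears. Real chambers face the same delay, so these runs will count as failures. Equilibrating any circuit gene beforehand would supply material that was never loaded and could overstate the design's reliability.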